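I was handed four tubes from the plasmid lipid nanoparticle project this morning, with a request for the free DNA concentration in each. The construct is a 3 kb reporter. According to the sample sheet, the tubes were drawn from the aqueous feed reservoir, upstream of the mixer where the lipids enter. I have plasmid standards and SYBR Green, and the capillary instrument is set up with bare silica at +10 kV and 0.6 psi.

I first need to consider whether anything could travel with the plasmid. In finished formulations, stained DNA-loaded particles overlap it at positive polarity, and I would coat the capillary to suppress electroosmotic flow and switch to −10 kV. These samples have never met the lipids, however, so they contain no particles to overlap. I will leave the instrument as it is. I'll prepare standards in feed buffer, dilute and stain everything alike, integrate the plasmid peaks, and report concentrations from the calibration curve after correcting for dilution.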